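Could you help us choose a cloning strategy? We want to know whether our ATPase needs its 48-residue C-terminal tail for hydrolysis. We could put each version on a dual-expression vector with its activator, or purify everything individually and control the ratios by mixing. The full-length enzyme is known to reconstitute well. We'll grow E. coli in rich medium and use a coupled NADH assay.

Your second option has the enzyme spend its whole preparation outside its normal assembly. Neighbours often keep a protein in working shape, and damage from their absence is easily attributed to the variable under study. A receptor moved from membrane into detergent can lose one signalling response, possibly through distortion. The ligands get the blame, although the response returns in lipid.

For you, the missing environment would be the activator, and the blame would fall on the deletion. You might report that hydrolysis requires a tail that it can do without.

Take the dual vector. A truncation can be inactive after mixing, despite binding tightly, and active after co-expression. The likely explanation, on slender evidence, is that the partner covers an aggregation-prone surface. Intact enzyme may use its tail to recruit the partner and recover, so its reconstitution doesn't validate the shorter form.

Co-express both versions, each with an N-terminal tag, and keep the unaggregated complexes from gel filtration. Quantify both subunits on a calibrated gel, match the enzyme concentrations, and add free activator until the rates stop rising before comparing them.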